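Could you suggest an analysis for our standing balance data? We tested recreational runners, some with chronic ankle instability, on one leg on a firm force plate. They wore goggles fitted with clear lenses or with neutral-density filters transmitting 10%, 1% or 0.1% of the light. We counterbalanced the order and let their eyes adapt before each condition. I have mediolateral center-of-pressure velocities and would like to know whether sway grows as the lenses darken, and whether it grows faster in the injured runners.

Data like yours arise when a steady filter reduces the light reaching the eye, weakening the visual cues used to control posture. Goggle levels lose their natural order when a strobe's dark phase is lengthened, since that hides more of the scene while also slowing the flicker. Your filters never flicker, so you can use the usual trend analysis.

Convert transmission to optical density by taking the negative base-ten logarithm of the transmitted fraction. Your conditions become approximately 0, 1, 2 and 3. Average each runner's trials within each condition and plot velocity against density.

Then fit a mixed model containing density, group, their interaction and testing position, with a random intercept and density slope for each runner. The density slopes tell you whether darkness increases sway. The interaction, tested two-sided, tells you whether the increase differs in injured runners.

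Inspect residuals and failed trials as you normally would, and allow a curve if the plot bends. Report each group's slope and confidence interval as the velocity change per tenfold reduction in light.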